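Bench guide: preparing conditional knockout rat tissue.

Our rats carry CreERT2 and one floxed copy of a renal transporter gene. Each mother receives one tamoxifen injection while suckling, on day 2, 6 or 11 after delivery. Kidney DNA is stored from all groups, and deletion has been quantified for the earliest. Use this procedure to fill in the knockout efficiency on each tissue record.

1. Assay the transporter locus for every dosing day. In mice, measured deletion can decline far faster than pups grow, and rats need their own calibration.
2. Confirm each age by calibrated digital PCR for the recombined junction, because leftover excised circles look undeleted in inside/outside copy ratios. Percent deletion is 200 times junction copies divided by copies of a two-copy reference.
3. Load enough day 11 DNA to count 100 junctions at 1% deletion, adding wells if needed. So small a loss disappears in ratio noise.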